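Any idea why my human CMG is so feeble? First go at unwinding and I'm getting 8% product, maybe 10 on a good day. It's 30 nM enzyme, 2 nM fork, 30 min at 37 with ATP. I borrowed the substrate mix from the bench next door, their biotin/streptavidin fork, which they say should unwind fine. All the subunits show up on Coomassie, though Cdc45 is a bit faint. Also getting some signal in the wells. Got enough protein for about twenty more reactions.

I'd suspect the borrowed substrate and loading conditions before the prep, and 8 to 10% is a reasonable start for human CMG alone. Ask where the biotin sits and whether the mix already contains streptavidin. CMG travels 3′ to 5′, so streptavidin on that strand can block loading or unwinding. A block on the excluded strand is usually bypassed, but if pre-bound to a short fork through standard biotin-dT it can still lower the yield, probably by hindering loading. Streptavidin can also link forks together, which might explain the wells.

Use a streptavidin-free fork with a 3′ tail of about 40 dT. Preincubate with CMG and 0.1 mM ATPγS for 30 to 60 minutes at 37°C, with about 10 mM magnesium acetate and low salt, then start with 2 to 5 mM ATP. Add about 20-fold excess unlabelled copy of the labelled strand's duplex region with the ATP to prevent reannealing. Stop with EDTA, 0.5% SDS and proteinase K, since bound CMG can also hold product in the wells.

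Spend six reactions comparing their mix and the plain fork, each with and without preloading, plus the plain fork without ATP and with 60 nM CMG. Enzyme-free and boiled controls cost you no protein. If you need the roadblock later, load CMG on the bare biotinylated fork, then add streptavidin, then ATP.

If everything stays weak, faint Cdc45 may mean that only some of your complex is complete. Compare it with the MCM bands, allowing for its smaller size, and add a glycerol gradient or anion exchange step to the next prep.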